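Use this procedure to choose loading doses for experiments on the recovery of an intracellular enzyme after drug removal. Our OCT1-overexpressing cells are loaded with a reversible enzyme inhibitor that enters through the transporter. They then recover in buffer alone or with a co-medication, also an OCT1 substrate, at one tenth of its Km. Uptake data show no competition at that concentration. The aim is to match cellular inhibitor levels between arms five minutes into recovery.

1. Do not assume equal washout. A second substrate can suppress export, roughly doubling retention within two minutes, despite low external occupancy and no uptake inhibition.
2. Run a pilot, because that estimate rests on a single pair and others may accelerate export. Load for 60 minutes, wash twice, and measure cellular inhibitor in both arms at 0, 0.5, 2 and 5 minutes.
3. Divide the co-medication arm's loading dose by the five-minute treated-to-buffer ratio, then verify the match, since loading may be nonlinear. Otherwise, retained inhibitor could masquerade as impaired enzyme recovery.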